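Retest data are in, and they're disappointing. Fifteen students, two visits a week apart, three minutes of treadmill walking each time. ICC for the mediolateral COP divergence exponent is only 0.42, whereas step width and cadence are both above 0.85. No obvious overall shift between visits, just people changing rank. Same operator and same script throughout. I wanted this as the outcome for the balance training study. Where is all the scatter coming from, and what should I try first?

Most of the scatter is probably estimation noise from short trials. Three minutes gives only about 160 strides, and divergence exponents need far more data than averages like cadence. Healthy students also differ little from one another, which lowers the ICC, and with fifteen people your 0.42 is itself very uncertain.

First, split each existing trial in half and compare the exponents. If the halves disagree about as much as the visits do, or more, you need more strides. If they agree well, look for day-to-day differences in speed, shoes or where people walked on the belt. Also check that the script uses equal stride counts, time normalisation and a fixed delay and dimension. Remove slow sideways drift, since it changes which points count as neighbours.

Plot the divergence curves too. Mediolateral COP can keep rising for about 1.5 to 2 strides, so a half-stride fit may catch only part of a bumpy rise. Drift removal may change that timing. Try fitting from 10% to 90% of the way from the starting value to the plateau, and recalculate the ICC, as this isn't necessarily more reliable.

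Then pilot six minutes of familiarisation followed by three bouts of three to five minutes at the same speed each visit, averaging the exponents. If the error is mostly between bouts, averaging three would lift 0.42 to about 0.68. Day-to-day variation needs two baseline visits instead.

Compare the standard error of measurement with the training effect you expect, ideally in your target population. If reliability stays below about 0.7, make the exponent secondary, or try it on trunk acceleration.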